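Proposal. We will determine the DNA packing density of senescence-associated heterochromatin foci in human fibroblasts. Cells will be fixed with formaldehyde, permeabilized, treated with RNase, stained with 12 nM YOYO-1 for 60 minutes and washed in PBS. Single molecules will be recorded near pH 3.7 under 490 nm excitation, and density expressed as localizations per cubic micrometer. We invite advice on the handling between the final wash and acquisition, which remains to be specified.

Review. Readers may doubt that dye will reach the nuclear center, but an hour at this concentration allows for that. My concern is that a volume will be measured after a large change in the specimen's chemical surroundings. Fixation is no assurance that volume will hold, and the result can depend on how rapidly the change is imposed.

The unspecified handling is where that rate gets decided. If acid is simply substituted for PBS, expect formaldehyde-fixed human nuclei to lose around 40% of their volume in ten minutes. Even nearly salt-free acid does this, contrary to osmotic expectation. The mechanism is unresolved, and the size is only a starting estimate for fibroblasts. A loss that large would inflate whole-nucleus density about 1.7-fold for a given count, and compaction produced on the slide could be credited to senescence.

Please specify gradual acidification, which greatly lessens distortion and also avoids the high background and rapid bleaching of a sudden exchange. Seal the cells in fresh PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Allow three to five hours, with pH followed in a parallel chamber, and acquire at 1–2 kW/cm² once fluorescence is near 20% of its initial value. Include confocal volumes of the same nuclei before and after acidification, for both senescent and control cells.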